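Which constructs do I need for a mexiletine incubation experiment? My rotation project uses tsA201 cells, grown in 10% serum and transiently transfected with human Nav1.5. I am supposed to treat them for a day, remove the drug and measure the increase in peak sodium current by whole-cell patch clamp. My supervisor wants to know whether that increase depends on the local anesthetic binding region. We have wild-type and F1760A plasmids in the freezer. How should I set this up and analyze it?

Make Y1767A before you start. F1760 is the classic residue for acute block, but F1760A current still rises after a day of mexiletine and washout. Y1767A current does not. With only your freezer stocks, you could dismiss the region while missing its contribution through Y1767.

1. Transfect wild type and Y1767A, with F1760A alongside since you have it. Split every transfection into drug and vehicle dishes, so that each treated group has a control with matching expression.
2. Incubate for 24 hours with 100 µM mexiletine, the total concentration in your serum-containing medium. Wash out before recording so that acute block does not obscure the increase.
3. Use 15 mM external sodium and hold at −146 mV, corrected for junction potential. Collect full current–voltage curves, because a shift in activation can hide a small rise at a single voltage. Divide current by cell capacitance to get density.
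4. Confirm that wild type responds. If it does not, change the preparation or dose before reading anything into the mutants.
5. Model current density with construct, treatment and their interaction, nesting cells within transfections. The interaction tests whether a mutant responds less than wild type. A significant effect in one construct and a nonsignificant effect in another does not establish that.
6. Check the mutant's surface expression and gating for other explanations of a lost response.

Nobody has established why Y1767 matters. Mexiletine may bind there and act as a chaperone, or the mutation may alter folding, trafficking or gating so that current cannot rise even with drug bound. Normal results in step 6 would still not prove binding. Also, the mutant pattern is known at just one mexiletine concentration, and F1760A is not known to keep the full response.

If Y1767A responds less than wild type, tell your supervisor that the increase depends on this residue in the region, even if F1760A responds.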